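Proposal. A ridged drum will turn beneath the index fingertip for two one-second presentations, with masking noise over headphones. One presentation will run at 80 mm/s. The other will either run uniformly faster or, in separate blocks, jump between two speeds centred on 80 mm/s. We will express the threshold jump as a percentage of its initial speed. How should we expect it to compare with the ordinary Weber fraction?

Review. Your reference lies halfway along the change being measured. In such designs, a participant can answer from one endpoint, yet be scored as needing twice that difference.

A fingertip that just separates 88 from 80 mm/s scores 10%. Using that same ability on a jump from 72 to 88, it scores 22%. Expect an apparent deficit, then, even with equal sensitivity. I can't say whether touch actually relies on endpoints, but comparing the changes within presentations also predicts a jump about 1.4 times the ordinary threshold, assuming independent noise, before your smaller denominator adds more.

Please report (final speed − 80)/80, which is the quantity comparable to your ordinary fraction, and read both at the same accuracy. Calculate their ratio within participants, with a confidence interval. Equal sensitivity should give roughly 0.7 to 1, and only a value reliably above 1 would suggest a real difficulty in feeling changes.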